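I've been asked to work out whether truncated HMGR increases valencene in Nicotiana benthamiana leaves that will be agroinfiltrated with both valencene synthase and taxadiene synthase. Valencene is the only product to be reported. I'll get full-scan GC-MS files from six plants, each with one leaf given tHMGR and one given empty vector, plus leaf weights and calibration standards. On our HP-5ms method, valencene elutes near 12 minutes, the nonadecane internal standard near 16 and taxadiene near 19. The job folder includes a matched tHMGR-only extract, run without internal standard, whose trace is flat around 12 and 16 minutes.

Seeing tHMGR and taxadiene synthase together makes me think about peak identity. In these leaves, tHMGR raises a host compound that comes off HP-5ms about 0.1 minute before taxadiene and shares m/z 272, 257, 122 and 107 with it. Anyone integrating that region for a taxadiene yield could report a gain that isn't there.

My number doesn't come from that region, though. Valencene elutes about seven minutes earlier, and the tHMGR-only trace is empty at both positions I need. Ordinary integration will do the job, so here is my order of work.

First, I'll locate valencene and nonadecane using the standards, and integrate them with the same ions and baseline settings in every file.

Second, I'll plot the valencene-to-nonadecane area ratio against the corresponding mass ratio for the calibration standards, and fit a line.

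Third, I'll convert each sample's area ratio to a mass ratio by subtracting the intercept and dividing by the slope. Multiplying by the micrograms of nonadecane added gives micrograms of valencene. Dividing that by the leaf's fresh weight in grams gives the content I need.

Fourth, I'll divide the content of each plant's tHMGR leaf by that of its empty-vector leaf. Keeping the pairs together stops differences between plants from obscuring the treatment effect.

Fifth, I'll take the natural logarithms of the six ratios and calculate their mean and standard error. With five degrees of freedom, the 95% confidence interval is the mean plus or minus 2.57 standard errors. Exponentiating the mean and both limits puts them back on the fold-change scale.

The planned files cover all of this. I'll integrate as usual and report the valencene contents, the fold change and its interval, concluding that tHMGR increases valencene if the whole interval lies above one.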